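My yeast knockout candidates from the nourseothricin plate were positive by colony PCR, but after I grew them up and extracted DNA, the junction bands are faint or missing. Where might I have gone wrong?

Suspect the DNA prep first, since excess template or carried-over ethanol, phenol or SDS can suppress PCR. Next comes a mixed colony, with wild-type cells taking over if you grew it without drug. The original bands could also be artefacts of leftover transforming DNA, especially if neither primer lies outside your construct.

Test the DNA neat, at 1:10 and at 1:100 for both junctions, the ORF and an unrelated locus, alongside the parent. If dilution helps or the control locus fails, clean up or repeat the prep. A strong ORF band suggests a mixed or incorrect clone, so restreak on nourseothricin and screen single colonies, picking fresh transformants if none pass.

If you used a flipper cassette, excision also removes junction primer sites, so check with two flanking primers. In S. cerevisiae, the MAL2 SAT1 flipper is leaky and supports poor growth in nourseothricin broth, so with that cassette, extract DNA from a patch on selective agar.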